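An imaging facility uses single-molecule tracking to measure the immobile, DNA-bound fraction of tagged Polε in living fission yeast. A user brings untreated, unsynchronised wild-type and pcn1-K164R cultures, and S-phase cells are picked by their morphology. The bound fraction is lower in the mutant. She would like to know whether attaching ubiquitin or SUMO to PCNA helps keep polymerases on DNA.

**Question 1. What can she conclude from these tracks?**

She can say that K164R reduces Polε binding and is probably a partly defective PCNA. She should not say that the result suggests a role for modification. The substitution changes the clamp as well as removing an attachment site, and a microscope cannot separate those effects. Removing the ubiquitin ligase Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. Likewise, the allele's slow bulk replication is largely missing from rad18Δ.

**Question 2. How should she establish the cause?**

She should image wild type, K164R, rad18Δ, pli1Δ and rad18Δ K164R with the same tag and settings. Other labs' results are mixed, so she needs these controls in her own hands. She should confirm that the chosen cells are at comparable stages, because delayed S-phase entry could alter the bound fraction. She should also verify loss of ubiquitylation using denaturing extracts, which preserve the modification.

She then judges each phenotype separately. It counts as an effect of PCNA ubiquitylation only if it appears in both rad18Δ and K164R and is no stronger in the double mutant. If it appears in K164R but neither deletion, she reports an allele effect, noting that redundant or other modifications remain possible.

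**Question 3. Where should she look for what ubiquitylation really does?**

She should work mainly with rad18Δ, measuring chromatin-bound PCNA in late S phase and detecting single-stranded gaps by labelled gap filling. She should expect less PCNA and more gaps. Synchronous BrdU sequencing, compared at equal fractions of the genome replicated, should also show late regions lagging.

Such changes fit the idea that ubiquitylation retains PCNA so that Polδ can finish Okazaki fragments. That remains a model, since reduced Polδ binding in rad18Δ has been visible by imaging only under hydroxyurea.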